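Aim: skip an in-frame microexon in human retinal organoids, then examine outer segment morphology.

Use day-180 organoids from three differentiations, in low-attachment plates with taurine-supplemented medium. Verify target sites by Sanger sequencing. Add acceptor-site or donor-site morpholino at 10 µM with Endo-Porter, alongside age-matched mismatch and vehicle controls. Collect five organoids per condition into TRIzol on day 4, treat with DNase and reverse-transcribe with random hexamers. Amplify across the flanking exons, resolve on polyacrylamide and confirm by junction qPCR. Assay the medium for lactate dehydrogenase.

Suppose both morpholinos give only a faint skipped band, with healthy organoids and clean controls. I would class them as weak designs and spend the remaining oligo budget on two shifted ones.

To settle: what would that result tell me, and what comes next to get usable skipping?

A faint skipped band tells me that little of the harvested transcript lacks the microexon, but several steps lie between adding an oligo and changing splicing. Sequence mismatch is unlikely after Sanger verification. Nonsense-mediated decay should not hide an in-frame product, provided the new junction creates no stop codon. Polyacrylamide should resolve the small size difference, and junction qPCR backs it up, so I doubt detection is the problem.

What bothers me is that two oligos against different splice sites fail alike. They share a harvest date, so is day 4 late enough? It seems safe because skipping in monolayers usually peaks within a week. However, day-180 organoids are dense and largely nondividing, so a stable oligo might act slowly and persist. Reasoning only makes that possible. What has been found experimentally in this tissue, on thin evidence, is that skipping can keep rising for a month, exceeding half of transcripts with weekly dosing.

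I would read the faint bands as too early to judge and keep both oligos. I would dose weekly at 10 µM, since toxicity rises from about 25 µM, and measure skipping at weeks two and four against age-matched controls before considering any redesign.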